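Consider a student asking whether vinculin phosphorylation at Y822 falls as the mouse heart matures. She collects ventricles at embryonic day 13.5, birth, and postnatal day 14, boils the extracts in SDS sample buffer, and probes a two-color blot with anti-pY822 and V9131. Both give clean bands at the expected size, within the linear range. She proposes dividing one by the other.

These proteins were boiled in SDS, so they are unfolded. V9131 misses the cytoplasmic pY822 pool in fixed sections of developing heart, possibly because conformation hides its epitope there. That concern does not carry over to her denatured samples, and the total band is an appropriate denominator. She should proceed as planned, subtracting local background from each band, dividing phospho by total in each lane, and comparing independent samples across ages. The resulting ratio measures relative phosphorylation, which is exactly what she wants.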